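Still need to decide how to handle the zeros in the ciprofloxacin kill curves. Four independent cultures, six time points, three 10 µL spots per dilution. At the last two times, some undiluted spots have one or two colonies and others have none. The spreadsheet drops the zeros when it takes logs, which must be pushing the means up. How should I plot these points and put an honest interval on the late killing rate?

I'll keep the zeros, since dropping them inflates the means. For each culture and time, I'll divide total colonies by total undiluted volume plated, so spots of 0, 1 and 2 give 100 CFU/mL. I'll plot cultures separately, with all-zero samples as open symbols on a detection line at 33 CFU/mL (one colony in 30 µL).

For the rate, I'll fit each culture's raw late counts, zeros included, by Poisson regression against time, with log(volume × dilution fraction) as the offset and a common window of at least three times. The mean of the four slopes ± 3.18 standard errors gives my 95% interval.

If zeros leave any slope unbounded, I'll fit the cultures jointly with a mixed model, reporting only a minimum rate if necessary. Next time I'll plate 100 µL of washed cells at late times.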